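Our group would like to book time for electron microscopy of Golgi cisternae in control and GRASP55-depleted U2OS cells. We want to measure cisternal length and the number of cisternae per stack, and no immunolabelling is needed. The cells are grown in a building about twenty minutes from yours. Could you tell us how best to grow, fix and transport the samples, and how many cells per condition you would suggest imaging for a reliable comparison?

We suggest fixing the cells in your building and bringing them over attached, since trypsinising or transporting them live can alter the Golgi. Grow them to about 70% confluence on Thermanox or glass coverslips for flat embedding, with duplicates per condition and a parallel well to confirm GRASP55 depletion.

Replace the medium, without rinsing, with warm 2.5% glutaraldehyde and 2% formaldehyde (both EM grade) in 0.1 M sodium cacodylate, pH 7.4. Fix for one hour at room temperature in a fume hood. Phosphate buffer also works if you prefer to avoid arsenic. Transfer to buffer and bring them fully submerged in a sealed, leakproof container. They will keep for a few days at 4°C, but must never dry or freeze.

Plan on 20 to 30 cells per condition in each of three independent experiments. Use coded samples, select cells systematically, and image every stack in one section per cell, measuring those with clearly resolved membranes. Average per cell and compare experiment means. Thin sections give profile lengths, so questions about ribbon continuity would need serial sections or tomography.

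GRASP55 depletion alone may have a subtle effect, so a pilot pair would help refine those numbers. Please send your preferred dates before seeding so that we can arrange processing and microscope time.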